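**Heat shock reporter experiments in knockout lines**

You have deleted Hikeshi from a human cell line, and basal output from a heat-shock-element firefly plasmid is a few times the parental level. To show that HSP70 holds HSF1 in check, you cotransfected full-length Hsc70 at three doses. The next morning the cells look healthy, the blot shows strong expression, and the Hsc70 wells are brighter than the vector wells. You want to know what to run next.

**Likely cause:** The usual response is to add more plasmid so that some Hsc70 spills into the nucleus, but abundance does not replace the lost import carrier. Most of the protein never meets HSF1. It does meet firefly luciferase, a fragile cytoplasmic client whose working life it may extend. Brighter wells are thus expected and do not rule out repression.

**Fix:** Fuse a classical nuclear localization signal to Hsc70 so that importin-α/β carries it in, then repeat the titration. Light should now decrease with dose. Run unmodified and export-tagged versions alongside, image all three, and restore Hikeshi in separate wells.

**Verification:** Stabilization has not been demonstrated, so test it. Express the same luciferase constitutively, with and without chaperone, give 25 μg/ml cycloheximide for two hours, and calculate retention as treated light over untreated light. Use the untreated wells to normalize the reporter at each dose. Then measure HSPA1A and HSPH1 by qPCR.

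- Less light with less mRNA supports repression.
- More light with better retention and unchanged mRNA suggests stabilization.
- More light with more mRNA may be true activation.

The direction may differ with normal import, heat shock or another reporter enzyme.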